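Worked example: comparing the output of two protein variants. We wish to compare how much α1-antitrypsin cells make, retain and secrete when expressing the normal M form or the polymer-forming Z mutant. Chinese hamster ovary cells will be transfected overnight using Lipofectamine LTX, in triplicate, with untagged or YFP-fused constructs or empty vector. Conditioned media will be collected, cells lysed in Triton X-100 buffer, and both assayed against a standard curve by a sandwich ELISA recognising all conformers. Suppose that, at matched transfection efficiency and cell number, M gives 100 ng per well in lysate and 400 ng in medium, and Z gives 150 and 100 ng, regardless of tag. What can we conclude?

Adding the compartments gives 500 ng for M and 250 ng for Z, with 80% and 40% respectively in the medium. Reading these totals as production assumes that everything made survives and reaches the ELISA.

Extraction is the first difficulty. Triton dissolves the endoplasmic reticulum membrane, but a substantial share of Z polymers can remain insoluble and be discarded when the lysate is cleared. An antibody recognising all conformers cannot measure that pellet. Just 150 ng there would double Z retention, and 250 ng, about 60% of the resulting cellular pool, would erase the apparent production deficit. Losses of this order are plausible with overexpressed Z, whether tagged or not.

Degradation competes too. M normally leaves within roughly an hour or two, whereas retained Z is degraded over several hours. With an illustrative four-hour half-life, a 150 ng pool would lose roughly 25 ng per hour, accounting for the gap in ten hours. Assay saturation is less concerning, since ordinary dilution brings these amounts within the standard curve.

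Z therefore yields a quarter as much secreted protein and 1.5 times as much Triton-soluble cellular protein, with no evident tag effect. This is consistent with impaired secretion, but it does not show that cells make half as much Z, and retention is probably underestimated. Total retention requires solubilising the pellet in SDS and immunoblotting it alongside the soluble fraction. Comparing synthesis requires a short metabolic pulse, followed by a chase of medium, soluble and insoluble fractions to measure loss.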